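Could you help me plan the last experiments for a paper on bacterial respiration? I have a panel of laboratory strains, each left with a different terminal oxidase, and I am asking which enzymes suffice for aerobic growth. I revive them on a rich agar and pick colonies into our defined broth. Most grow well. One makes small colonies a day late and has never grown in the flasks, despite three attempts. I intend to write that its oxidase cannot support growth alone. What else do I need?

Those small colonies suggest that the enzyme can support some growth, so first find out whether the preceding medium explains the empty flasks. Your three attempts all changed nutrition and format together, and a fourth would do the same.

1. Pour plates of your defined broth, with all its supplements, using about 1.5% agar.
2. Transfer typical colonies of mutant and wild type onto them once. Inspect daily, provisionally allowing two to three days.
3. Start flasks at matched density from these plates and from fresh rich plates, with three independent cultures per strain and source. This comparison matters most.
4. Track optical density and viable counts.

Should the mutant grow only after the defined plate, culture history is the likely explanation. Compare the recovered culture's genome with its parent's to exclude a suppressor, then remeasure the whole panel by that route. Should both sources fail, you have grounds to report a defect in this particular broth.

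I can't promise a rescue. It works for Cta1-only Bordetella bronchiseptica, for unknown reasons, but that is qualitative evidence from a single background.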